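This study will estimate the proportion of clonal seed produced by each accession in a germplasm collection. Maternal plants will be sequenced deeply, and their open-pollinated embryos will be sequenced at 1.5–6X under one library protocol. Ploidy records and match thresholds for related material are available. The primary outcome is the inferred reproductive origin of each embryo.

Existing thresholds will be adopted only for mothers whose own low-coverage replicates agree with the control pool. Genotype-dependent error can resemble outcrossing despite identical ploidy, depth and chemistry.

One to three replicates per mother will accompany her embryos, together with known clonal and sexual controls. Confident biallelic SNPs will require at least 10 reads and be thinned to one per kilobase. Match will be computed separately over at least 50 homozygous and 50 heterozygous maternal sites.

Replicates will be inspected by mother, and low-scoring groups modeled separately. Wholly failing families without replicates will remain unclassified. Cutoffs will come from fifth-percentile quantile regression, with coverage and control type as candidate predictors. Groups lacking known clones will have their heterozygous cutoff reduced by the difference between the fifth percentiles of ordinary replicates and known clones.

Embryos will be provisionally classed as clonal (neither score fails), selfed (only heterozygous fails), outcrossed (both fail), or from an outcrossed unreduced egg or similar partner (only homozygous fails). Because recalibration may still miss clones, unusual families and borderline calls will be checked by flow cytometry.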